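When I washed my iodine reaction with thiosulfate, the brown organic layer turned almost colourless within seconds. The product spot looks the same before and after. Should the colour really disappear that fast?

Yes, that's exactly what should happen. Thiosulfate reduces iodine to colourless iodide almost instantly, and the iodide goes into the water, so the speed depends only on how well the layers mix. An unchanged product spot is also what you'd expect, and suggests the wash removed the iodine and left your compound alone.

Carry on with the workup:

- Separate the layers, and repeat the wash only if a brown or pink tinge remains. A faint yellow that survives a second wash is usually organic material.
- Wash with water or brine, dry over sodium or magnesium sulfate, filter and concentrate.
- Keep the aqueous layers until you've weighed the crude, particularly if your product is polar or charged.

If the brown colour creeps back on standing, a little residual iodide is being oxidised by air, and another quick thiosulfate wash will clear it.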